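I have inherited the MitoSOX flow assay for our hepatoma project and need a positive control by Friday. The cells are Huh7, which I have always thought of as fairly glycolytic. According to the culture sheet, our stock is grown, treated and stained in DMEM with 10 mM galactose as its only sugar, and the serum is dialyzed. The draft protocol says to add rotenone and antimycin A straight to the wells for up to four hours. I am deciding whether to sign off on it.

I should add the inhibitors directly, as drafted. My worry would be glycolytic cells sitting in glucose, where hours of even heavy dosing can leave MitoSOX almost flat until the glucose is taken away too. With galactose and dialyzed serum, I have essentially none to remove.

These cultures rely on respiration and may die quickly once it is blocked, so I will sample early and gate on live cells. Since labs report differing responses, I will check the median against a vehicle well before calling the control ready.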